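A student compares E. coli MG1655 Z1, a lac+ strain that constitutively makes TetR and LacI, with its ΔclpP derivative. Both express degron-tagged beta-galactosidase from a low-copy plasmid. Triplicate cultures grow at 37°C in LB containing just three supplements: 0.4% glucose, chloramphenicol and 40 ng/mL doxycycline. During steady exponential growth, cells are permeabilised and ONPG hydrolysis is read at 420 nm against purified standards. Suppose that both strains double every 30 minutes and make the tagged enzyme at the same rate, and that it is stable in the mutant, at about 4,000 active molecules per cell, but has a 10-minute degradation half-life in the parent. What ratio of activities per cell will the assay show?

I start with how each strain loses enzyme. The mutant loses it only by growth dilution, at ln2/30, or 0.023 per minute. The parent also degrades it at ln2/10, or 0.069 per minute, giving a total of 0.092 per minute. With equal synthesis, steady-state abundance is inversely proportional to total loss, so the parent should hold a quarter as much, about 1,000 active molecules per cell against 4,000.

Both strains are lac+, though, and ONPG cannot distinguish chromosomal LacZ from the tagged enzyme. An equal background would not cancel in a ratio, because it inflates the smaller number proportionally more. To move the ratio from 0.25 to 0.30, I would need nearly 300 host molecules per cell. Here LacI is abundant, no lactose or IPTG has been added, and glucose further suppresses the lac promoter. Doxycycline relieves TetR repression and does nothing to LacI. I would expect roughly a few host molecules per cell, and even ten would give 1,010/4,010, or 0.252. That is negligible.

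I also wonder whether degradation continues during the assay, since it would affect the parent but neither the mutant nor the purified standards. Ten further minutes at the full rate would halve the parent's enzyme. However, ClpP needs an ATP-driven partner to unfold a protein like this, and permeabilisation stops ATP regeneration and dilutes the existing pool enormously. Degradation should effectively stop. Any difference in specific activity between the standards and the cellular enzyme applies to both strains as a common factor, so that error does cancel.

I therefore expect a parent-to-mutant activity ratio of about 0.25 per cell, meaning that the ΔclpP strain shows about four times the activity of the parent.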